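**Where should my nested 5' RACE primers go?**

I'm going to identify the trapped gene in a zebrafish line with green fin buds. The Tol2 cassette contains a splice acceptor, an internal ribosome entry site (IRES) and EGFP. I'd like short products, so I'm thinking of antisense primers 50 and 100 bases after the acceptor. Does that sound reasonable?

**Best answer:** Try putting all the antisense primers inside EGFP first. An IRES trap can glow even when splicing skips the intended acceptor for a cryptic one just ahead of the reporter, which would delete both of your proposed sites. That behavior is known from a mosquito trap and is not established in zebrafish, but EGFP primers cover either outcome. Run RACE on fluorescent embryos, include a control without reverse transcriptase, and sequence every product, even surprisingly small ones. Then read upstream from EGFP and take the point where host sequence begins as your junction.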